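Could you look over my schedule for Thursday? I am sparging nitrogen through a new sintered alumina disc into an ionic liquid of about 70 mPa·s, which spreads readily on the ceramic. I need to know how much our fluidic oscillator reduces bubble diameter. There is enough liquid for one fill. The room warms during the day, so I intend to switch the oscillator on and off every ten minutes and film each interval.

Please film all your steady intervals before that disc experiences any oscillation. Reverse pulses probably pull liquid into its pores, and later steady bubbles can be a quarter to nearly half smaller. This may last half an hour or until drying, so switching back and forth would understate the benefit.

Tune with the cell isolated. Record stable steady flow for as long as your planned oscillatory block to estimate drift, then oscillate at matched outlet flow. Report 1 − (oscillatory mean diameter/initial steady mean diameter). Evidence for this memory is limited, so check by filming steady flow again afterward, keeping those data separate.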